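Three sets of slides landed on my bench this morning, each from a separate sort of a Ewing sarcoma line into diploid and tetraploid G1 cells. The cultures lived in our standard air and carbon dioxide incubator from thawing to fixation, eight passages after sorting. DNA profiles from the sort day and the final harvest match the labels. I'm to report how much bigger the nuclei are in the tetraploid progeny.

Eight passages is long enough that I should think about whether the diploids still make a fair baseline. The worry arises when cells go through severe hypoxia before sorting. Their diploid fraction can look normal initially and later enlarge toward the tetraploids, shrinking the apparent difference. That calls for a separate reference that was never exposed.

These cultures were in normal oxygen throughout. The diploids already are an unexposed, passage-matched reference, and their DNA profiles at harvest agree with the sort. I can make the ordinary sibling comparison without growing anything else.

I'll segment all the slides with the same settings and express each nucleus as log2(area / diploid median from the same sort). Then I'll draw histograms on common bins and report the median ratio and the proportion of tetraploid nuclei above the diploid 95th percentile. Each sort counts as one replicate. A ratio around 1.6 would fit doubled volume at unchanged shape, but I'll report whatever the slides give.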